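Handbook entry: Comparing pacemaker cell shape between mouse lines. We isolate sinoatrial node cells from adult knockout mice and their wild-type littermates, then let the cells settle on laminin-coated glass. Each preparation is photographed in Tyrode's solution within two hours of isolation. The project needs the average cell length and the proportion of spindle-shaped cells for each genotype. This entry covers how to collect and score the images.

1. Photograph random, wide fields from the fresh preparation in the usual Tyrode's solution. Choose stage positions before looking at the cells, because picking attractive ones could conceal a difference between genotypes.

2. Keep the solution as it is. Supplements become an issue when these cells are cultured for about 40 hours. Many then shorten and round up, even in 10 mM butanedione monoxime (BDM), whereas 20 µM (S)-nitro-blebbistatin preserves length and spindle fraction. Our images are taken within two hours, so there is no culture period to protect against.

3. Match digestion, handling and settling time between genotypes. Isolation itself can damage cells, and unequal treatment could look like an effect of the knockout.

4. Count every cell, and calculate spindle percentage as 100 × elongated cells / all cells. Rounded cells belong in the denominator, since omitting them makes a poor preparation look good. Record cells per field to reveal differences in attachment.

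5. Trace length along each cell's midline, because a straight line underestimates curved cells. State whether rounded cells are included. Fresh cells average roughly 90 µm, so check the calibration and the preparation if wild-type values are far from that.

6. Report length and spindle percentage together, with both axes starting at zero. A preparation can contain spindles of normal length while having very few of them.

7. Summarize each mouse separately and compare the genotypes as usual. Cells from one isolation share their handling and are not independent replicates. Pilot about three isolations per genotype to estimate variability, then choose the sample size.

8. Revisit the solution only if the project adds a culture period. Experience with the supplements is mixed between laboratories, so you would then split isolations among the candidates and an unsupplemented control, and check whole fields at 0 and 40 hours. The present comparison can go ahead unchanged.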